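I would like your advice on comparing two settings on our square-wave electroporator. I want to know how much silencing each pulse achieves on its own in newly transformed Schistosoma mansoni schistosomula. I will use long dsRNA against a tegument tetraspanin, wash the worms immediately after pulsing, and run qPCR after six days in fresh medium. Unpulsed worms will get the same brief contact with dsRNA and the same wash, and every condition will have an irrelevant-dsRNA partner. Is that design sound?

Yes. An immediate wash is a mistake when the goal is deep knockdown, which requires dsRNA to remain in the medium. You want the pulse's own contribution, though, and leftover dsRNA would silence the gene in every target group and obscure the comparison. Normalise each condition to its irrelevant-dsRNA partner, then compare each setting with the unpulsed, washed worms. Expect a modest fall, perhaps half, but other labs' figures vary, so establish yours in at least two batches. Keep the wash, time it identically throughout, and run the experiment as designed.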